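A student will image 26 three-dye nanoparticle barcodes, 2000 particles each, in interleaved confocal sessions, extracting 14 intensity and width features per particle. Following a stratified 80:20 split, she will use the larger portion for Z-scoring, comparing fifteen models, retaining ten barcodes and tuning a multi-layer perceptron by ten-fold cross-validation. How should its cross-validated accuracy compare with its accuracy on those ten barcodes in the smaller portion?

The obvious expectation is that the two accuracies will be close, because a stratified random split gives both portions the same mixture of particles, and interleaving spreads session differences across barcodes.

What could undo this is a flexible network learning chance associations between features and labels. However, each cross-validation fold is scored on particles left out of that fit, so memorised noise earns no credit. Some optimism can still enter because the same data guide the choice of model, barcodes and settings, which favours lucky candidates. For that to matter, the scores being compared would have to be noisy. Here the ten retained barcodes supply 16,000 particles for only 14 features. At an illustrative accuracy of 90%, the sampling error is roughly a quarter of a percentage point overall and under one point per barcode, so picking winners should add only a fraction of a point. Z-scoring across the folds leaks almost nothing at this sample size.

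The 4,000 test particles play no part in these choices, and their accuracy has a sampling error of roughly half a point. The final model also trains on slightly more data than each fold's model, which works a little in its favour.

The obvious expectation holds. Cross-validated and test accuracy should agree to within about one percentage point, with either possibly the higher, and both will reflect real optical differences among the ten barcodes.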